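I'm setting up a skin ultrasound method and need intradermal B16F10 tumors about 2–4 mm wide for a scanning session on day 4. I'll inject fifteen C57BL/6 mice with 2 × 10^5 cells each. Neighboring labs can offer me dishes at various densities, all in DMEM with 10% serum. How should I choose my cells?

You have one fixed procedure and starting material with several different pasts. Whatever physiological state each sample has acquired will accompany it into your experiment. Rat visceral fat collected at lights-on, for example, appears unresponsive to angiotensin II, whereas fat collected six hours later responds under the same culture conditions, probably because it holds more of a signaling protein.

For you, the relevant past is density. The fullest dish will look most generous, but overgrown B16F10 cells establish tumors poorly, probably owing to differentiation. You could have too few targets to scan.

Ask for a culture that has stayed below 80% confluence at every passage, and spin it down. Choose a gray-to-white pellet with at least 95% viability. Although the line makes melanin, a black pellet signals overgrown, dendritic cells and should be refused even if nearly all are alive. If nothing qualifies, thaw a vial and passage it three to five times under that limit.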